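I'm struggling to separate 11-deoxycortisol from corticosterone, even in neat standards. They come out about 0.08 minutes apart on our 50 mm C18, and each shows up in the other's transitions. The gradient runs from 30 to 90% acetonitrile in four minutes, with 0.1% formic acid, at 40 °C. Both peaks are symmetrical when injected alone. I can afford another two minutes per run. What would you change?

I would replace the acetonitrile with methanol and flatten the gradient. These compounds are isomers with shared fragments, so they need chromatographic separation. Your symmetrical peaks suggest a healthy column, but 15% per minute is too steep for this pair, and methanol often gives better selectivity for them.

1. Keep the formic acid and 40 °C, and try 45 to 65% methanol over 4.5 minutes, followed by a one-minute wash at 95% and your usual re-equilibration. That fits your extra two minutes. For a 2.1 mm column, start at about 0.4 mL/min and watch the pressure, which will be noticeably higher.

2. If they still overlap, estimate the composition at which they elute, allowing for gradient delay, and hold about 5 to 10 percentage points below it. Then compare 30 °C with 40 °C, since temperature can shift steroid selectivity.

3. If pressure or other analytes tie you to acetonitrile, try 25 to 40% over the same 4.5 minutes, followed by the wash.

4. If C18 still falls short, move to a biphenyl column with methanol, which is often very effective for steroid isomers. Expect to need more organic solvent. I would try that before a 100 mm C18, since doubling the length gives only about 40% more resolution.

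Keep the injection to around 5 µL, in solvent no stronger than the starting mobile phase. Inject each compound alone after changing solvent or column, because the elution order can change. From the m/z 347 precursor, 97 or 109 usually favors 11-deoxycortisol and 121 favors corticosterone. None is exclusive, but their ratios help reveal overlap.

Aim for a resolution of at least 1.5, or nearer 2 if one compound greatly exceeds the other, and test a mixture at the most unequal ratio you expect. If you will analyze human samples for adrenal disorders, include 21-deoxycortisol in that mixture, as it is a third isomer that could move under either peak.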